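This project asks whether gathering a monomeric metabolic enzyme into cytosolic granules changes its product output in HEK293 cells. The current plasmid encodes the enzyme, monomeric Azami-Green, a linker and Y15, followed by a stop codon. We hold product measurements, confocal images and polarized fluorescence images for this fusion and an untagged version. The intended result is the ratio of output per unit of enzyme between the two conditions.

That ratio is informative only if the enzyme actually clusters. Y15 can assemble weakly at the extreme C-terminus, so the present design might compare two soluble enzymes and wrongly suggest that clustering has no effect.

1. We will first rebuild the fusion as start, Y15, short glycine linker, cargo, stop. If the enzyme needs a free N-terminus, we will use start, cargo, linker, Y15, HA epitope, stop. All fifteen tag residues will be kept, because shorter tags assemble less readily.

2. We will compare both layouts with the original at matched expression. The evidence on placement is narrow, its mechanism is unknown, and tails other than HA may not work.

3. Controls will be untagged cargo and a fusion with a strand-breaking proline at the center of the tag.

4. We will subtract untransfected-cell background from each polarization channel and calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects detector bias. Energy transfer between clustered fluorophores lowers r.

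5. We will read images alongside r. Diffuse signal with low r suggests clusters too small to resolve, which is plausible for monomeric cargo. Diffuse signal with unchanged r will send us back to tag position and expression.

6. We will confirm assembly by pelleting lysates, expecting the controls to remain largely soluble.

7. Because visible granules appear to need cargo oligomerization, we will co-express Y15-tagged tetrameric Azami-Green as a scaffold, adding a nuclear export signal if granules collect in nuclei. Immunostaining will check that the tagged enzyme joins them.

8. Only then will we calculate the output ratio, comparing tagged and proline-control enzyme with the same scaffold.

Our conclusion will apply to solid-like assemblies and will not extend to liquid condensates or reversible regulation.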